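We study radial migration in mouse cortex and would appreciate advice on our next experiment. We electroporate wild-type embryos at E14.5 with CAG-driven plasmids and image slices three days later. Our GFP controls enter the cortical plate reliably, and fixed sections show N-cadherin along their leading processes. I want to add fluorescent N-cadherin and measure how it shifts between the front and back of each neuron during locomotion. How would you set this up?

The decision that matters most is to leave the catenin-binding tail out of your fusion, along with the middle of the ectodomain. Too much intact N-cadherin can arrest neurons. If you disable adhesion alone, you approach a classic dominant negative, which probably draws catenins away from the native protein. You could end up filming nicely polarized cells that never arrive.

1. Retain the signal peptide, prodomain and EC1, remove EC2 through EC4, and retain EC5 and the membrane span with its few trailing charged residues. Put mCherry where the rest of the tail was. The aim is a passenger that pairs weakly with cadherin in its own membrane without gripping other cells or the cytoskeleton.
2. Test tolerance in the strongest expressers. Compare their departure, speed, direction and arrangement along radial glia with those of reporter-free neighbors of the same age. Electroporate other embryos with the ectodomain-deleted, tail-bearing mutant so that you know what interference looks like.
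3. Establish that the passenger follows full-length N-cadherin bearing a second tag, using both colocalization and co-immunoprecipitation.
4. Include a membrane label, so that Golgi and vesicles are not counted as surface clusters.
5. Cut each cell's length into thirds and report front, middle and rear fluorescence as fractions of the whole. Treat pauses and elongation separately.
6. If the distribution shifts, use a photoconvertible version to mark a small patch and see whether it travels during a complete locomotion cycle.

Take the second step seriously. The design rests on sparse evidence from zebrafish granule cells induced near migration onset, whereas CAG will run for days. The harm from keeping the tail is itself an inference, which you could check with a matched tail-bearing construct.

This reporter cannot rescue a knockout, work without native N-cadherin or directly reveal regulation through the tail. For exact native proportions, use a knock-in tag.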